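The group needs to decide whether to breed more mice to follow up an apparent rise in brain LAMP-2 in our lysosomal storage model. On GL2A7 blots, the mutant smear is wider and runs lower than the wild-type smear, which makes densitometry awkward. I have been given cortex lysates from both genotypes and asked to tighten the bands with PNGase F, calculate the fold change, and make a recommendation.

Collapsing a smear and measuring the sharp band normally helps, but with GL2A7 I expect the signal to disappear in both genotypes. I would be dividing background by background and basing a breeding decision on it.

My first task is therefore to get an antibody validated on deglycosylated mouse LAMP-2. If it targets an isoform-specific tail, my conclusion will cover only that isoform. Other groups have had varying outcomes with GL2A7, so I will first compare both antibodies on a little digested and mock-treated cortex.

Each animal's lysate then gets a digest and a matched incubation without enzyme. I will check enzyme activity by probing LAMP-1 with C54H11. Using the validated LAMP-2 antibody, I will measure the 40-50 kDa band within the linear range, subtract background, and normalize to total protein. The fold change is the mutant mean divided by the wild-type mean. If the bands converge in size, that also points to N-glycosylation as the source of the mobility difference.

My recommendation will wait for those measurable bands, because empty lanes say nothing about abundance.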